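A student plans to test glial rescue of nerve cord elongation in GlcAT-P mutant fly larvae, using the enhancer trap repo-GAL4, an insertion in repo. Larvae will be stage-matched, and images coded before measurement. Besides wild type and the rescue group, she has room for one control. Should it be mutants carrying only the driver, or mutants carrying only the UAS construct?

Biased tracing of the cord's ends is the familiar concern, but coded images deal with it. More important is that one option removes a component with two possible jobs. Any unintended effect of such a component gets confused with its intended one. Withdrawing calcium, for example, can stop a transporter in artificial vesicles and suggest regulation, although magnesium serves equally well, probably by stabilising the membrane.

Here the driver both supplies GAL4 and disrupts a gene essential to glia. One copy lengthens this mutant's cord by nearly half, although the data are few and repo dosage is an unproven explanation. Substantially rescued larvae could therefore match the UAS-only mutants, and the student would wrongly dismiss glia.

She should choose the driver-carrying mutants. Both mutant groups need one copy of the same driver chromosome and the same reporter. Rescue is the difference between their means, reported with its confidence interval. UAS-only mutants can follow later, to exclude leaky expression.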